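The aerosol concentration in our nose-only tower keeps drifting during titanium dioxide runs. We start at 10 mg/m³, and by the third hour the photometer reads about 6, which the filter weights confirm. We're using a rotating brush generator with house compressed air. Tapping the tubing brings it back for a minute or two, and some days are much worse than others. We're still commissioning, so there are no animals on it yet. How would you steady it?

Powder is most likely building up in the tubing through static, with changing air humidity explaining the bad days. Fit short, straight metal or conductive tubing, ground everything, and put a charge neutralizer just after the generator. Keep the generator air dry and oil-free, and humidify the dilution air to give 40 to 50% RH at the tower.

If it still drifts, suspect damp powder caking the brush or nozzle. Dry the powder overnight, pack it consistently and clean both parts between runs. To distinguish the two, sample at the generator outlet early and late: steady output means line losses, while falling output implicates the generator or its air supply.

Trim any remaining drift with the feed rate, then verify a full run with filters and particle sizing. Avoid tapping, which releases bursts of agglomerates.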